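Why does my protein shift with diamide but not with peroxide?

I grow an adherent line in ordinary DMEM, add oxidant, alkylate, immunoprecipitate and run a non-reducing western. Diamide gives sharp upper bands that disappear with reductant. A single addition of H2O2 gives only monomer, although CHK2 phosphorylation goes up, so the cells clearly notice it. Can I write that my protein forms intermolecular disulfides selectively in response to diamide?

A disulfide band shows only what the cell has not yet reduced when you block its thiols, and that balance can depend on the glucose it grew in. Ordinary DMEM often contains 25 mM. For p53, that can mean almost no peroxide-induced complexes, whereas low-glucose culture brings them to roughly diamide levels. The suspected, untested reason is that glucose supplies NADPH to the thioredoxin and glutathione systems.

Before claiming selectivity, grow cells in 5.6 mM glucose DMEM with 10% fetal bovine serum and 2 mM glutamine, and keep them in it when you add peroxide. Simply dosing your present cultures in PBS is no substitute. The adaptation period is unsettled, so try both one night and a few days.

Run your current medium alongside, with untreated and diamide controls for each. Harvest early, starting around 15 minutes, and keep your alkylation and paired reduced lanes.

The evidence is narrow, coming from overexpressed p53 in HEK293T cells, and some proteins, such as 2-Cys peroxiredoxins, oxidize readily in high glucose. Let your own comparison decide, and state the glucose concentration when you publish.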